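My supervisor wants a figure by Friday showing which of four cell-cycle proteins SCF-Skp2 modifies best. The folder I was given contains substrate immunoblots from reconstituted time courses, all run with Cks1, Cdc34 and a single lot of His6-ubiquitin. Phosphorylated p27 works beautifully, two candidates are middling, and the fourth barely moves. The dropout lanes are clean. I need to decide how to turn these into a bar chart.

These bars could partly reflect tolerance of the ubiquitin tag. His6 can hinder one substrate badly and leave its neighbour untouched, so neither the shared lot nor p27 protects me. The evidence for that is slim, which means I have to test my own proteins.

I'll rerun all four with untagged ubiquitin beside equally concentrated His6-ubiquitin, holding the rest constant. From the unsaturated, unmodified band U, I'll calculate 1 − U(t)/U(0). The chart will show initial ligase-dependent rates from the untagged reactions. Until then, I won't label the fourth protein poor.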